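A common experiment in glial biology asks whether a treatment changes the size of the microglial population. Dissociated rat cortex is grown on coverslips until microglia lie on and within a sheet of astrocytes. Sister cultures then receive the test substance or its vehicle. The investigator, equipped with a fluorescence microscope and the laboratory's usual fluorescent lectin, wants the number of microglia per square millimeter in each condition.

Base the total on Iba1 or CD11b, which label both ramified and round microglia. Isolectin IB4 stains round, activated cells brightly, but ramified cells can merge with the astrocyte background, and relaxing the threshold brings that background into the count. Untreated cultures suffer most. If two thirds of their microglia are ramified, up to two thirds could be missed, and a treatment that only rounds cells could seem to triple the population.

1. Fix for 25 minutes in 4% paraformaldehyde. Permeabilize in 0.1% Triton X-100 and block in 2% donkey serum for two hours.
2. Apply rabbit anti-Iba1, initially at 1:800, to all coverslips overnight at 4°C. Alternatively, use OX42 against CD11b at 1:50. Adjust the dilution until fine processes show in untreated cultures.
3. Incubate for one hour with a Cy3 or Cy5 secondary antibody and stain the nuclei. To assess activation too, include FITC-IB4 in buffer containing calcium.
4. Photograph ten or more random fields per culture at constant settings, without consulting the lectin channel.
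5. Count each nucleus inside an antibody-positive cell body, regardless of shape, and divide by the imaged area.
6. Tally round, IB4-bright microglia separately, using fixed size and intensity limits calibrated on coded, hand-scored images.
7. Divide that tally by the total count to obtain the round fraction. Report it alongside density, comparing sister cultures stained together. Back any claim of activation with MHC II or IL-6.

The evidence that IB4 misses cells is qualitative, and the lectin may perform adequately in other preparations. To test yours, score untreated, double-stained fields by lectin alone, then uncover Iba1 and calculate the proportion detected for each shape. Sugar competition and no-lectin controls cannot replace this check, because they address only specificity. Rely on IB4 alone for totals only once the two counts agree.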